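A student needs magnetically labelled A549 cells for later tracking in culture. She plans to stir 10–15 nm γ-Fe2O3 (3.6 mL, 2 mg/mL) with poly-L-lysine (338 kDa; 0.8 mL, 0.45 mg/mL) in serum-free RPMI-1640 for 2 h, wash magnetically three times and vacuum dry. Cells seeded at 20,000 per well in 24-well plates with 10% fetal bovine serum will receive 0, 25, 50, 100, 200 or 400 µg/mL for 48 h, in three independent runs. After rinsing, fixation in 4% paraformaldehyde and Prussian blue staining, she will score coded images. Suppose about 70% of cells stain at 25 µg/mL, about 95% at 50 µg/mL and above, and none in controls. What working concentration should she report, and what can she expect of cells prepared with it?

Her untreated wells show that the cells' own iron doesn't stain, but they contain no particles, so they cannot correct for material stuck outside cells. Polylysine-coated particles, especially aggregates left by drying, will settle, resist rinsing and turn blue too. To change her choice, though, many positive cells would have to carry surface iron alone. A549 cells readily endocytose cationic particles, so after 48 hours that is unlikely. Surface material probably inflates the apparent load per cell much more than the percentage labelled. Staining after trypsinisation and replating would confirm this.

The treated wells also receive polylysine, and any cells it kills would wash away before scoring. However, the recipe contains 0.36 mg per 7.2 mg of oxide, so a 50 µg/mL dose brings at most about 2.5 µg/mL, with the free polymer largely washed out and serum present. Substantial killing is unlikely there, although it becomes more plausible at the highest doses.

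She should report 50 µg/mL for 48 hours, the lowest tested concentration that reaches the plateau, along with the volume per well because the particles settle. She can expect about 95% of cells to carry iron at harvest and probably to grow near normally, though staining itself measures neither viability nor magnetic response. Higher doses may add iron per cell but label no more cells. The load will roughly halve with each division, about daily, so she should plan on tracking for several days with a fading signal.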